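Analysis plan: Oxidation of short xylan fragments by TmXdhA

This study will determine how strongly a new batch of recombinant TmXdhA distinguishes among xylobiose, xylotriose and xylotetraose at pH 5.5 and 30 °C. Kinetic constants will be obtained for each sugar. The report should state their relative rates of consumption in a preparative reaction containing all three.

The primary analysis will use triplicate equimolar mixtures, because the constants understate this enzyme's preference. They predict a less than twofold lead over xylobiose, whereas the longer sugars lead severalfold when mixed. Every sugar and acid will be quantified by calibrated chromatography at 1, 3, 7 and 24 hours, with single-sugar reactions run alongside for comparison. Fully converted samples carry no information about order and will be excluded from the ranking. Relative consumption will be reported from the partly converted mixtures.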